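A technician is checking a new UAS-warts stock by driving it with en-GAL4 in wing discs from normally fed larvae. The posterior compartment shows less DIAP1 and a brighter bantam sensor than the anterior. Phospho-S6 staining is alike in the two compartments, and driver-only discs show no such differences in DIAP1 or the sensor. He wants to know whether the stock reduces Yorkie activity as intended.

The expected pattern follows from what Warts does. It phosphorylates Yorkie, holding it in the cytoplasm, so diap1 and bantam are transcribed less. Less diap1 message yields less protein. Less bantam relieves repression of the sensor, which brightens.

Reasoning backward from those signals fails when something else acts along the chain, as happens when TOR is altered. Hyperactive TOR lowers both products without detectably weakening Yorkie, whereas inhibited TOR yields more nuclear, less phosphorylated Yorkie that binds and activates targets poorly. Such experiments need transcriptional reporters and sometimes enhancer occupancy.

Here the transgene is the Hippo pathway's own Yorkie kinase, and phospho-S6, which tracks TOR activity, is unchanged. DIAP1 and bantam can be read in the ordinary way.

He should measure background-subtracted intensity in matched pouch regions, divide posterior by anterior for each disc, and compare those ratios with the driver-only controls. A lower DIAP1 ratio and a higher sensor ratio support recording that the stock reduces Yorkie activity, and it can go into use.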